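When a yeast cell in meiosis releases the protein Cdc14, we normally say that its chromosomes are starting to separate. But remove the checkpoint protein Mad2, and release often comes before that stage. Nobody knows why, and we call separation too early.

Now take brown fat from a cold mouse. The macrophage marker F4/80 also stains dendritic cells there, and these probably account for most of the apparent macrophage division. The mechanisms needn't be related. In each case, a sign covers more than its name promises.

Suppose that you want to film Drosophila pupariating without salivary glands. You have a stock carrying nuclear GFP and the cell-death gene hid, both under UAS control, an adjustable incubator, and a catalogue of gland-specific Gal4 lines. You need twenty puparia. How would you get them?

Whenever one sign selects your target, ask what else it selects, because those extras will shape your result. The driver is your Cdc14 or F4/80, and its extras get killed. With hid, AB1, C147, T155 and 34B yield no survivors, probably through damage to vital tissues. You'd have no film and might wrongly blame gland loss.

A second stain won't revive a larva, so change the driver. Take GawB-derived hsp70-Gal4, which works in the glands without any heat shock. Rear at 25°C on fresh, moist yeast paste, and stay below 30°C even under the camera lamp. Glands should glow in reporter-only controls and be missing from the animals you film.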